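Fungus grows out of shoot tips from some of the healthiest-looking Arabidopsis. Families least stunted by Verticillium can be the most colonised, probably because quick developers tend towards both. If I chose by height, I would partly be choosing a growth schedule.

My microscopy reading has the same shape. A scarce protein gives a speckled image, which probably weakens its measured overlap with a membrane marker. Picking cells with low overlap could mean picking cells with little protein. Either ranking carries a passenger.

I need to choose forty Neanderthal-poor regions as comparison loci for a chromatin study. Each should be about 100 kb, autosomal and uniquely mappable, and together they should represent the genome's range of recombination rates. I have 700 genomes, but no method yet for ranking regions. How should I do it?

My ranking would have a passenger too: tract length, corresponding to growth schedule or protein abundance. Callers lose short tracts, which are commonest where recombination is high. The lowest scorers would probably include many regions whose Neanderthal DNA is merely hidden, spoiling my comparison.

I must remember that these maps agree weakly between callers at 100 kb, and well only over several megabases. Missed tracts probably explain why some callers and thresholds even make ancestry fall with recombination. I'll run several callers, with mean posteriors and varied thresholds, and find multi-megabase stretches that are consistently poor. Within those I'll choose loci across recombination classes, labelling each locus's own status provisional.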